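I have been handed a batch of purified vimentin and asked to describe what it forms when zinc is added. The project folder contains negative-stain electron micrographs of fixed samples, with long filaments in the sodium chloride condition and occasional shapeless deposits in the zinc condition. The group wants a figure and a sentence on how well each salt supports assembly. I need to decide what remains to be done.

I am tempted to write that zinc works poorly, but I only know what stayed on the grid. Zinc can produce bundles far larger than single filaments, and these may never stick or may wash away. That explanation is unproven, so I need a view that involves no transfer at all.

My first job is to run the reaction on a slide. I will combine 5 µL of 10 µM vimentin in low-salt PIPES buffer with 5 µL of ZnCl₂, giving 0.5 or 2.5 mM final. After 15 minutes under a coverslip at room temperature, I will scan the wet, unwashed sample by differential interference contrast. I also need slides with zinc alone, protein alone, and protein in 150 mM NaCl. The last should look empty, since single filaments are below optical resolution, so its figure panel stays an electron micrograph.

If fibres appear, I will check their identity by confocal imaging with one part FITC-labelled vimentin to four parts unlabelled. My caption must say that these zinc levels far exceed free zinc in cells.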